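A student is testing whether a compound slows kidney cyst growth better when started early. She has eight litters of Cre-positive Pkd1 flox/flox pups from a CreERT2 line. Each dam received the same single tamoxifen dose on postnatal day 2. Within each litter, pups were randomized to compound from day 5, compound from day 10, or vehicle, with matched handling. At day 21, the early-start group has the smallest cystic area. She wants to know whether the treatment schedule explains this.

**1. When can an early-versus-late comparison in such mice reflect unequal gene deletion?**

This happens when groups receive tamoxifen through milk at different ages. Measured deletion in kidney can fall much faster than pup growth predicts, reaching around 1% after the first week. A group may then look healthier simply because fewer cells lost the gene, and deletion must be measured for each induction day.

**2. Does that concern apply to her groups?**

It does not. Every pup was induced on day 2, and the groups shared dams. Days 5 and 10 mark only the start of the compound. Randomization leaves no systematic difference in induction, so she needs no calibration across ages.

**3. How should she analyze the results?**

She should make the usual comparison, modeling cystic area with treatment as a fixed effect and litter as a block, because litters can differ greatly in severity. She should report the early-minus-late difference with its confidence interval. A clear difference can be credited to the schedule, remembering that the earlier start also means longer treatment.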